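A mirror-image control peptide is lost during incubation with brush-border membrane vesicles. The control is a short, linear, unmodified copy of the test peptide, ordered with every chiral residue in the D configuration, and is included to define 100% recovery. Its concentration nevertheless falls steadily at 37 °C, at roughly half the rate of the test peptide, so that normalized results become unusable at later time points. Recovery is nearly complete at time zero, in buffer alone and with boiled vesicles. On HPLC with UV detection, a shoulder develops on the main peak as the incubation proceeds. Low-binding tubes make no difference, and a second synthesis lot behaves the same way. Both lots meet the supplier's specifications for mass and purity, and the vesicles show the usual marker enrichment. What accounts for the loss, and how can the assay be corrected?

The control is most likely being cleaved by brush-border peptidases. Protection by boiling points to an enzyme, and the growing shoulder suggests a slightly shortened product. Check the sequence for glycine: it is achiral, so it is unchanged in a mirror-image peptide, and a free glycine at either end can still be trimmed despite neighboring D-residues. Such a control may last only about twice as long as its L form. This does not hold for every sequence or preparation, so confirm the cleavage before reordering.

The quickest test is LC-MS of the shoulder at early and late times. Use full scan, since the control's main product may differ from the test peptide's:

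- A loss of residues from either or both ends (57 Da per glycine) indicates exopeptidase trimming. Protection by 10 µM amastatin or 100 µM bestatin supports an aminopeptidase. Reorder the control with N-terminal acetylation and C-terminal amidation.

- Complementary fragments indicate internal cleavage. Try 1 mM 1,10-phenanthroline to confirm a metallopeptidase, and replace glycine at that site with sarcosine.

- Cleavage far from any glycine warrants chiral amino acid analysis, since routine mass and purity tests do not establish configuration. Two matching lots make a random synthesis error unlikely, but could share an ordering error.

If products account for little of the loss, extract the vesicle pellet with acidified acetonitrile to check for bound or internalized parent.

To correct the assay, stop using this control to define 100%. Because it decays, normalization makes the test peptide look more stable than it is. Express each peptide relative to its own time-zero value, and run the same peptide with boiled vesicles at every time point to measure nonenzymatic loss. Quench in cold acid, such as 1% TFA final, and add an internal standard with or after the quench so that it never meets active enzyme. For UV detection, choose one that is well resolved from both peptides.

Also flatten the gradient to about 0.5% acetonitrile per minute around the peak, or quantify by LC-MS, because integrating the shoulder with the parent understates degradation. Existing runs can probably be salvaged from raw peak areas wherever the shoulder can be excluded, and the corrected assay needs no new synthesis.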